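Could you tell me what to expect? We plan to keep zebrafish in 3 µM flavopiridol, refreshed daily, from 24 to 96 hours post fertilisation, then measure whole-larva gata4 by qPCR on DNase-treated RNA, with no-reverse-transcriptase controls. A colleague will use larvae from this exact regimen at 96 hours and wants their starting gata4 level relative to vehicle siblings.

Most people would ask about genomic DNA, but your digestion and controls deal with that. More interesting is the single reading after days of treatment, since organisms can adjust until an initial response fades or reverses. Here, phosphorylation of CDK9's target can recover despite fresh drug, and gata4 can be low at 48 hours but high at 96. Anyone inferring how CDK9 regulates it would need early and late measurements of both.

Your colleague, though, needs the level in those larvae at that moment, and any rebound belongs in that number. Expect roughly one and a half times control, bearing in mind that the evidence is limited. Harvest at 96 hours as planned, and pass on the ratio you measure.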